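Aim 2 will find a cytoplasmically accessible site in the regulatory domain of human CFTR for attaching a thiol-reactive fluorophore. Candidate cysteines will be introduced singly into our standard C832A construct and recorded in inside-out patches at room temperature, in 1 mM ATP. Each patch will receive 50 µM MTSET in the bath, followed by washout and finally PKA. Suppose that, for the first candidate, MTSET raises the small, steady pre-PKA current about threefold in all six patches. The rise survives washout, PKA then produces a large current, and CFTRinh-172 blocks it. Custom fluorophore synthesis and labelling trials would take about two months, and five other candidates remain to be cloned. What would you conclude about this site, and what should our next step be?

A threefold rise in all six patches is unlikely to be chance, and the steady baseline argues against drift. The PKA response and inhibitor block indicate functional CFTR, although they identify the final current more directly than the small early one.

MTSET is a charged compound that breaks down in water, so it could screen surface charge or act through its hydrolysis products. At 50 µM, however, it should barely change ionic strength or buffered pH, and such effects ought to wash out. ATP is constant, and PKA arrives too late to explain the rise. Persistent covalent modification of a thiol is the natural reading.

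That leaves the question of which thiol. MTSET reacts with any exposed cysteine, and C832A removes only one of the eighteen in human CFTR. Several of the remainder lie in cytoplasmic regions, including the nucleotide-binding domains, where adding a positive charge could alter gating. The patch also carries other proteins with thiols of their own. Because activity before PKA is so low, a small absolute change in opening could triple the current.

Modification of a native cysteine would be just as reproducible, survive washout just as well, and could leave the channel responsive to both PKA and inhibitor. Nothing you describe separates that from modification of your new site. Even if this background seems insensitive after phosphorylation, it need not be so beforehand. All five remaining candidates would inherit the same ambiguity.

I would conclude that the site is promising but not yet shown to be accessible. Your next step should be to put the parent C832A construct through the identical protocol in about six patches, before ordering the fluorophore. Interleave a few candidate patches using the same freshly dissolved MTSET, so that spent reagent cannot give a false negative. Commit to synthesis only if the rise clearly depends on the introduced cysteine. I am fairly sure you have modified a thiol, but not sure enough of its identity to stake two months on it.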